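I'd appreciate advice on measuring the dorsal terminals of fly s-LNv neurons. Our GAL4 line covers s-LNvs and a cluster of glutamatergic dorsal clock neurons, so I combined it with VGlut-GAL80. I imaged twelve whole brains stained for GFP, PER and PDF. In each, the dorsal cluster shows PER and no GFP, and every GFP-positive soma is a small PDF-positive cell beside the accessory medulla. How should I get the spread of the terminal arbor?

Hastily trimming branches near the dorsal cluster as contamination would underestimate your arbor. Such exclusion is needed when GAL80 leaves an unwanted group labeled, which can happen even if that group expresses the promoter's gene. The parent driver's types therefore remain candidates until seen to be silent. Your counterstains already show that silence in every brain, with only s-LNvs labeled. Go ahead normally: follow the tract dorsally, segment all GFP beyond its first branch point with one consistent threshold rule, and measure the extent along each axis, averaging the hemispheres within each brain.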